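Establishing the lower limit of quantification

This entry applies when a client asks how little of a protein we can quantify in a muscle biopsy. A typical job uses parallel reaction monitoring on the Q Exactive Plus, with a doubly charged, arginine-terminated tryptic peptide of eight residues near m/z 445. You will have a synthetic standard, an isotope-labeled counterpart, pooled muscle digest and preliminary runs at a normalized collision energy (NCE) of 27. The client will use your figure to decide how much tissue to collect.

1. Settle collision energy before calibrating, beginning at the minimum direct setting of 10. Such peptides generally respond best at 10-12, whereas NCE 27 converts to about 22. The surplus probably destroys useful fragments, which can inflate both the quantification limit and the tissue requirement.
2. Add 2 for each further injection until signal is clearly lower. The expected range is based on sparse data, so every peptide needs checking.
3. Chart about ten of the strongest fragments, singly and together. If they only decline, log the maximum as instrument-limited, because lower energies cannot be tested.
4. Select a quantifier that is clean in muscle digest, since intense fragments often have interference. Choose the energy from its own curve, retaining enough qualifier signal to verify ion ratios.
5. Run that setting and NCE 27 three times each, so that you can distinguish a gain from injection scatter.
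6. Measure replicate dilutions in matrix at the final energy, because the limit depends on it. Report the lowest level meeting our precision, accuracy and ion ratio criteria.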